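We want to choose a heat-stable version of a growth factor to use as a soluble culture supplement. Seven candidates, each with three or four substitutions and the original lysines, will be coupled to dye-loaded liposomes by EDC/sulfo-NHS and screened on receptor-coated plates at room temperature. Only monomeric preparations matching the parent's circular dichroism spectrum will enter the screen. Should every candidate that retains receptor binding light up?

Most people would worry first about gross misfolding, but your entry criteria already address that.

What concerns me is that you'll select a free protein by the behaviour of a tethered one. Anything fastened to a molecule can mask its surfaces or give it new interactions. Yeast microscopists meet a comparable problem when the blue tag mTagBFP2 makes internal proteins appear at the cell boundary, though the cause there is unknown. Your liposome is likewise a reporter that could shape the result, and you might throw away your best supplement over a linkage it will never carry in use.

So no, some good candidates could stay dark. Preserving lysines doesn't guarantee comparable EDC/sulfo-NHS conjugates, and a handful of other changes can remove the signal altogether, probably by lowering coupling or burying the receptor-binding face. Screen through one defined site instead. Add a matching Avi-tag to the parent and candidates, away from that face, and biotinylate with BirA. Titrate on neutravidin liposomes from around 1–4 nM protein per 1 µM lipid, then compare equal loadings that don't exceed the signal peak.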